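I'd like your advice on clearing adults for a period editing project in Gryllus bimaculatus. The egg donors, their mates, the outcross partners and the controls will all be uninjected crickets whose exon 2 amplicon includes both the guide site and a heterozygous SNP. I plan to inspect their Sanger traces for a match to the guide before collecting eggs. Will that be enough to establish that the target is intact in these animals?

Yes, ordinary sequencing is enough at that site. It can mislead when a colony carries a deletion that prevents amplification, as one cricket colony does at period. Homozygotes then look like failed reactions, and carriers should read as wild type from their one intact copy. Your animals are uninjected and heterozygous within the amplicon, so both chromosomes are represented and mosaic editing cannot explain the second allele. You do not need a copy-number assay for this target. Confirm that both alleles match the guide, then pair the adults and collect eggs.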